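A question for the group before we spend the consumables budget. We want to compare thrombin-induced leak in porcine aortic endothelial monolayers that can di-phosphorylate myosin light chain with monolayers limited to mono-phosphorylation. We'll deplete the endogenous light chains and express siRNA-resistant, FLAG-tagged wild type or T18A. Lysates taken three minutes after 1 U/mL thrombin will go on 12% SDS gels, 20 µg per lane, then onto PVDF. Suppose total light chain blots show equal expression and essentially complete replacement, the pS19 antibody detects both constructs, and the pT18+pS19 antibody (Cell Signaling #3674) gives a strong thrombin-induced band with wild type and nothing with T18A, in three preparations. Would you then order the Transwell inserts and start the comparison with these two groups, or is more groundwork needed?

The blank T18A lane deserves the first look, because an antibody raised against the doubly phosphorylated native sequence could lose binding through the substitution alone. That would matter if the blot were the only evidence that residue 18 is unphosphorylated, but alanine cannot accept a phosphate. What needs demonstrating is that wild type becomes di-phosphorylated after thrombin and that the mutant still carries phosphate on S19, and the stated results show both.

Using the antibodies on porcine cells and tagged protein raises little concern, since this region is highly conserved in mammals and the wild type band shows recognition in the actual material. Residual endogenous light chain, including paralogues that escape the siRNA, would be more serious because it could restore di-phosphorylation in the mutant monolayers. However, replacement is essentially complete, and any appreciable remaining pool should have produced a di-phospho band in the T18A lanes. Poor retention of a small protein on the membrane cannot explain its absence, given the total and pS19 signals.

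Three minutes is only a snapshot of a longer leak response, but T18A cannot acquire the missing phosphate later. Phosphorylation at the protein kinase C sites near the amino terminus remains possible in both constructs and is separate from the T18/S19 question, so resolving every species on Phos-tag gels would not change the choice of groups. The tag and depletion procedure are also shared, and expression is matched.

The remaining difference is that monolayers on filters typically need several days to tighten, during which siRNA suppression can wane. Nothing here suggests that it will, and it is best checked on the inserts themselves.

The groundwork is sufficient, with high confidence. Order the inserts and start the wild type versus T18A comparison, blotting cells from the first run's filters for total light chain to confirm that replacement has held.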